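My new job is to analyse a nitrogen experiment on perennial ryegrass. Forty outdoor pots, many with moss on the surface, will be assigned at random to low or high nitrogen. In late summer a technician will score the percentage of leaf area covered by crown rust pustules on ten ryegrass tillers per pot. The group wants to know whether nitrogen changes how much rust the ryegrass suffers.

Could the moss confuse this? It could if I were summing soil reads labelled "plant pathogen", where one taxon, possibly from another host, can produce most of a treatment effect. Here the pustules are scored on ryegrass leaves, so both the disease and its host are observed. I have no need to remove a dominant taxon or trace its hosts.

I will average the tillers within each pot, compare the nitrogen levels with pots as replicates, and report the difference with its confidence interval as the effect on ryegrass rust severity.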